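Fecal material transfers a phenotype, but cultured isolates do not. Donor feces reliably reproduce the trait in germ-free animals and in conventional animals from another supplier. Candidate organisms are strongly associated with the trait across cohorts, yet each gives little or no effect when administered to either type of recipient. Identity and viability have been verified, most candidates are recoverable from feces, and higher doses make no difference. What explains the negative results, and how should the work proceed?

Most likely the trait requires several organisms acting together. Feces bring the whole community, whereas an isolate may need partners that both recipients lack. Alternatively, the candidates merely travel with the true cause, which may be rare, uncultured or nonbacterial. Less likely, the isolates are the wrong strains or have lost activity in culture. Poor engraftment mainly concerns the few you cannot recover.

1. Seek an antibiotic that abolishes the trait in donor-colony animals, where partners may survive or regrow. Check by sequencing that it depletes your candidates while sparing part of the community, and confirm that suppression lasts the whole assay after withdrawal. If none does, go to pools and treat single-isolate negatives as inconclusive.

2. Stop the drug and gavage one isolate per group daily for eight days, with untreated and antibiotic-only controls from that colony given saline. Restoration counts as a hit despite failure in other recipients.

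3. Give all the candidates as one pool to treated and germ-free animals, alongside donor feces and vehicle controls. Use several cages per group and verify each member by qPCR. Also test a mixed culture harvested from anaerobic plates of donor feces, using several media, to learn whether the activity is culturable at all.

4. If the pool works but single isolates fail, remove groups of strains, then individual members, and rebuild the smallest effective set. If only the plate harvest works, sequence its recipients and isolate the missing members from frozen aliquots of that harvest.

5. If no culture works, fractionate the feces. Ethanol or chloroform treatment selects spores, different antibiotics remove different groups, and a 0.22 micron filtrate tests for viruses and soluble products.

A dilution series of donor feces is a good fallback, because comparing positive and negative recipients near the endpoint narrows the candidates without requiring culture.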